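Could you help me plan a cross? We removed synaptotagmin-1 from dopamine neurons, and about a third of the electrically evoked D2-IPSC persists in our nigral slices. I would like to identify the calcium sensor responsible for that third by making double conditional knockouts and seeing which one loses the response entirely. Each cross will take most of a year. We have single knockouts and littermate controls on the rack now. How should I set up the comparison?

Before breeding anything, find out how much of that third comes from dopamine neurons. Electrodes excite norepinephrine axons too, and these produce D2 current that none of your crosses will touch. It could account for around half of your remainder, so even the correct double knockout might appear only partly effective. That proportion is not well established across preparations, so measure yours.

1. Record from your existing knockouts and controls, using one cell per slice and one stimulus train per minute. Average three stable peaks.
2. Add 1 µM UK14,304 for roughly eight minutes to inhibit those axons through their α2 autoreceptors. Average three plateau peaks.
3. Replace it with 1 µM idazoxan for eight minutes. The response should return, whereas rundown would persist.
4. Average by mouse, then divide the knockout mean in UK14,304 by the control mean in UK14,304.

Proceed with the cross if a measurable resistant current remains and both tetrodotoxin and sulpiride, tested separately, abolish it. Check for lingering synaptotagmin-1 as well. Then judge every double knockout by its resistant amplitude.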